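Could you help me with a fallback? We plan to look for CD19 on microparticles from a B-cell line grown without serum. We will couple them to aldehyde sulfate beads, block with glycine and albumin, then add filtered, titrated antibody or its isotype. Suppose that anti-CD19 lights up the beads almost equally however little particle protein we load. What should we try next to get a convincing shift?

Too much antibody is the usual suspect, but you will already have titrated it.

Notice that your probe meets two surfaces, the support and the specimen, and could be held by either without recognising anything. Wherever that is so, cleaning up the support gives a reassuring blank while leaving the specimen's share of the background in place.

Here the support is latex and the specimen is particle membrane. Anti-CD19 can stain microparticles lacking CD19 above both isotype and empty beads. You could cure the latex problem, obtain your shift, and still announce an antigen that isn't there.

Start by putting each antibody on blocked beads with no particles, since blocking succeeds in some labs and not in others. If the signal persists, try reversing the order. Stain about 15 µg of particle protein in 100 µl for 15 minutes, and wash at 20,000 × g for one hour. Resuspend in 1 ml, incubate overnight at 4°C with 1 µl of beads, and wash at 300 × g. Carry antibody alone through the same steps, in case aggregates pellet.

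Neither order is proven better, and both need particles from cells confirmed to lack CD19, such as T cells and monocytes. Prepare these identically and stain equal amounts with the very same antibody. A convincing shift is one that repeatedly clears those particles by more than their own variation. If they move just as far as yours, report no specific staining.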